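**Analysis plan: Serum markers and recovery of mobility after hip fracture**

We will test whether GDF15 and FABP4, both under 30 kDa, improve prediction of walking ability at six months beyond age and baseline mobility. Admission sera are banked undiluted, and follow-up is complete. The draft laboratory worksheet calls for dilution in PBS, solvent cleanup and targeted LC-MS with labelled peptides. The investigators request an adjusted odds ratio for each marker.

The PBS on the worksheet threatens both odds ratios. Its salt causes small proteins to precipitate at the acetonitrile levels needed to remove albumin. Peptide standards added later cannot correct this, and uneven losses could obscure a real association.

We will therefore dilute 100 µL of serum with 100 µL of pure water and mix in 300 µL of acetonitrile. This gives 60%, as 50% would leave excess albumin. The solvent provides partial denaturation, so urea will be omitted. Samples will be bath-sonicated (10 minutes, 20 °C) and centrifuged (12,000 × g, 10 minutes), and the supernatants vacuum-dried.

Retention cannot be assumed for either marker. Beforehand, gels and marker-specific blots of both fractions, at five-point intervals from 45% to 70%, will confirm or adjust the percentage. Intact proteins spiked before and after precipitation will establish recovery, and replicate preparations will establish precision. Size exclusion will be added if sensitivity requires it.

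Only validated markers will enter the logistic model, as log concentrations adjusted for age and baseline mobility.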